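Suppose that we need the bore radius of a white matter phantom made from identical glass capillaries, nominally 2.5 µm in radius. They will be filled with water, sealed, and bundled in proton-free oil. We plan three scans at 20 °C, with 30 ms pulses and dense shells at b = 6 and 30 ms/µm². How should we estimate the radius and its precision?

All three scans will rely on one model, and their scatter cannot reveal a mistake common to them. Similarly, one animal cohort can give a tight estimate of ageing rate that another fails to reproduce. In brain tissue, repeatable spherical-mean and spherical-variance radii can conflict, possibly because glial processes inflate both, usually the former more.

That problem requires signal from something besides the modelled cylinders. Here the glass and oil give none, and all the water lies inside uniform bores, so there is one compartment by construction.

Use the ordinary spherical mean, SM, from a Rician fit. For each shell, calculate y = √b·SM and κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, pulse duration δ and water diffusivity D₀ ≈ 2.0 µm²/ms. Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), and report the mean radius and its standard deviation across scans.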